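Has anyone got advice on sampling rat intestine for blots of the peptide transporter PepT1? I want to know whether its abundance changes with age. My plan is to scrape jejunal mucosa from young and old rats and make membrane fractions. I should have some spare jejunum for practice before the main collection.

Use that spare tissue to check your preparation. Mouse LAT4 can be too degraded to blot in scrapings, while washed villi released with cold EDTA give usable bands. That may not carry over to rat PepT1, but it justifies a test. Split the jejunum among direct scraping, scraping after washes with inhibitors, and villus isolation. For villi, rotate washed pieces for 30 minutes in ice-cold calcium- and magnesium-free PBS with 2 mM EDTA, then invert in fresh PBS, using protease and phosphatase inhibitors. Lyse and blot everything identically. Choose scraping only if it preserves full-length PepT1 as well as villi do.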